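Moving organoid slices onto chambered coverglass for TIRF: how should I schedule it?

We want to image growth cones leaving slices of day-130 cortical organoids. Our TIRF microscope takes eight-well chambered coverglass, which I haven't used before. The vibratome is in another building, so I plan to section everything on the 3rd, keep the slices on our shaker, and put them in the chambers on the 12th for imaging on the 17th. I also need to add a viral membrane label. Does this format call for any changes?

Best answer: Move your vibratome booking to the 12th. A chamber floor is still coated glass, and slices that have floated for even a few days can fail to stick to it. Freshly cut ones can attach and sprout from organoids much older than yours. The cut face may heal into a less adhesive surface, though that explanation is untested.

Leaving the organoids whole means accepting some central necrosis. The dead tissue tends to drop out during cutting or soon afterwards, and the living ring still grows.

1. Keep the organoids intact, and earmark the smaller ones.
2. On the 10th, 48 hours before cutting, add your virus to the whole organoids. It will reach cells near the rim.
3. On the 11th, leave 0.1 mg/mL poly-D-lysine in the chambers overnight. Rinse and dry them the next morning.
4. On the 12th, coat for one hour at 37°C with equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV, then rinse with saline. Matrigel also works, but laminin alone needs a pilot.
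5. That same day, embed in 3% low-melt agarose and cut at 200–250 µm in ice-cold buffered saline.
6. Give the slices just 1–3 hours in the incubator.
7. Transfer those with healthy rims, holes or not, using a wide-bore tip. Add medium gently.
8. Refresh the medium on the 14th and check that nothing moves. Expect processes by about the 16th.

Stain afterwards, since astrocyte processes can pass for neurites. If anything lifts, look at how long it waited after cutting before you blame the coating.

The timing advice rests on limited qualitative observations, with no exact cutoff. If the booking is hard to move, first plate fresh and held slices from one batch side by side to see whether you can afford the wait.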